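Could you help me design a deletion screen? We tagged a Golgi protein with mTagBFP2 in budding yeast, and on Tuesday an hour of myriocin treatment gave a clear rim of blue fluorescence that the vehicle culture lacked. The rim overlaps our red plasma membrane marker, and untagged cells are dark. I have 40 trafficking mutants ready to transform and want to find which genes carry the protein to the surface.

Confirm the movement before transforming anything. Many mTagBFP2 fusions give spurious plasma membrane signal that comes and goes between experiments, so mutants lacking rims could be false hits. Your controls only exclude autofluorescence and locate the signal.

Swap in GFP, keeping the promoter, linker, terminus and copy number. Image both strains together, with and without myriocin, on at least three days, scoring each day's fraction of rimmed cells. If GFP rims also reproducibly follow treatment, screen with that strain. If only mTagBFP2 gives rims, report a probable tag artifact and shelve the screen.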